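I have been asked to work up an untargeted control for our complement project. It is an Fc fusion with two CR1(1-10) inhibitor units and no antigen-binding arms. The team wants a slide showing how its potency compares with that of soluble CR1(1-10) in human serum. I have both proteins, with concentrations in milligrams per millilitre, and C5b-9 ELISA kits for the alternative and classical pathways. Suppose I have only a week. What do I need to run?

A rushed slide would give one fold gain for the whole molecule, either two from counting units or whatever the first kit showed, and it could be several-fold wrong for one pathway. I know this from the anti-C3d fusions built on 3d8b with a flexible linker. In human serum in vitro, those with two CR1(1-10) units are about 6 to 12 times as potent per mole as the monomer in alternative-pathway assays. They block the classical pathway potently too, yet show no such large gain there.

Can I borrow that range? The likely explanation is avidity, with both tethered units holding on to C3b, on which the alternative-pathway convertases are built. But C3d binding or the antibody scaffold could supply part of the gain, and the pattern isn't established for an untargeted fusion like mine. I need my own figures.

First, I will convert both stocks to molar concentrations, using the mass of the whole assembled dimer for the Fc fusion. Comparing by weight would penalise the heavier protein, and I must not double the molarity to account for its two units.

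Second, I will run a full dilution series of each protein, side by side, in the alternative-pathway kit. Both get the same serum at the same dilution, with the same incubation.

Third, I will do likewise in the classical-pathway kit, again treating the two proteins identically.

Fourth, I will fit the half-maximal inhibitory concentration (IC50) from each curve and divide the monomer's by the fusion's within each kit.

Last, I will set the two ratios next to each other. If they disagree, I needn't settle why this week. The first thing I will try is a separate potency expectation for each pathway, drawn from its own ratio. I am booking both kits and laying out the slide with two columns.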